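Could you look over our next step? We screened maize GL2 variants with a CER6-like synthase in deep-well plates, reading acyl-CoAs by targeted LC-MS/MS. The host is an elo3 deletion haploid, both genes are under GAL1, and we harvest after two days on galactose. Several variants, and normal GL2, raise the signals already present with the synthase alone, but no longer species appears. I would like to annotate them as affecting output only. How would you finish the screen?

Hold that annotation until you have changed how the cells are grown. Maize pairs can appear to raise only quantity under GAL1 while being capable of another elongation cycle, and even a sensitive mass spectrometer cannot find a product the cells never made.

1. Move both genes behind GPD (TDH3) on high-copy plasmids, and grow in selective glucose medium for 72 hours at 30°C. Adopt the promoter, sugar and time together, since it is unknown which matters.
2. Switch to a wild-type diploid. Deletion haploids can fail to show extension despite expressing the genes, though whether deletion or ploidy is responsible is unsettled.
3. Include empty vectors, the synthase alone and each accessory variant alone. Run normal GL2 with the synthase in flasks too, to check your plate format.
4. Monitor 30:0-CoA and longer species, verifying recovery and trace detection with standards.
5. Score abundance and length separately. Call extension only for a longer product missing from every control, and confirm it in a second diploid.

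Until then, list your promoter, medium, time and host, and say that they may conceal extension.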